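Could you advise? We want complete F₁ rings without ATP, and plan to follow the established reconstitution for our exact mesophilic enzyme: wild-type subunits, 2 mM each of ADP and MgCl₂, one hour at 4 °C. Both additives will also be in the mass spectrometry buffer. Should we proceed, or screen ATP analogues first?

Rings falling apart on dilution would be most people's concern, but your buffer keeps the nucleotide and magnesium they need. You are also swapping a component to eliminate one activity, which can take a second with it. One influenza polymerase mutation, aimed at RNA cap binding, also loosens its association with a host enzyme.

For that to hurt you, the replacement must interfere with completing the ring. AMP-PNP can, leaving one F₁ at α₂β₂γε, although results vary between labs and untried ligands need individual checks. But ADP is already known to support the third αβ pair in your enzyme under these conditions. A screen would add nothing you need, so go ahead with ADP.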